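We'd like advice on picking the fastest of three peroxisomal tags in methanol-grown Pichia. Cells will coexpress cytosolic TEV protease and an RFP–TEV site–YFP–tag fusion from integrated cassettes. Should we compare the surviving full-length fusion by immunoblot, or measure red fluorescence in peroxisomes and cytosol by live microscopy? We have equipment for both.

Your contest ends at a membrane that lets folded proteins through with companions. In that arrangement the pursuing enzyme may be admitted too, and spoil the tally after the finish. This probably explains why blots can hide tenfold differences between tags in budding yeast. I suspect that your immunoblot would likewise understate the best tag, although that needs checking in Pichia.

Choose microscopy, since RFP remains inside even when cleaved there. At equal protease levels, find the organelles by YFP and measure B, their background-subtracted RFP brightness relative to cytosol. Methanol greatly enlarges peroxisomes, so measure their fraction of cell volume, v, yourselves. The imported share is then f = Bv/(Bv + 1 − v). If cleavage continues after entry, a parallel blot should show an intact share below f. Pick the tag with the highest f.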